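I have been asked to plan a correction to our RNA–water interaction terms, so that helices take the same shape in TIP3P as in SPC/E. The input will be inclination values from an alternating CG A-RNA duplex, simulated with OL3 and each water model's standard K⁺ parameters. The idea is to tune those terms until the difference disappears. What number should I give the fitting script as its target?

I can't use the raw gap. In this duplex much of it comes from the potassium parameters, so I would be building an ion effect into water terms.

I need each water run with both ion sets, at one box size and ion count. Within each water, I'll take inclination with SPC/E ions minus inclination with TIP3P ions, then average those two differences. Subtracting this from the original SPC/E-minus-TIP3P gap leaves the average water effect. If the swaps agree within noise, that remainder is my target. Otherwise, I'll treat water and ions together in the fit.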